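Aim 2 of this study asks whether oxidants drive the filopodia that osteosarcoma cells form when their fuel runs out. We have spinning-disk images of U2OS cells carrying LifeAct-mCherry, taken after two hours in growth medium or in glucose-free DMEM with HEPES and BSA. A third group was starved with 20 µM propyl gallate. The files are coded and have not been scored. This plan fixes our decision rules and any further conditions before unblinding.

An unchanged or higher count with propyl gallate will not be treated as evidence against oxidant involvement. The compound can enhance this response, probably because its dismutase-like activity turns superoxide outside the cell into the H₂O₂ that triggers filopodia.

New sessions will repeat the existing groups and add starvation with 60 µg/mL catalase. The primary endpoint will be the fraction inhibited, (starved − starved with catalase) / (starved − fed), calculated from mean counts for each independent session. Zero means no inhibition, and one means a return to baseline.

Supporting groups will be fed cells with 0.2 mM H₂O₂ for two hours, fed cells with propyl gallate, and starved cells with both propyl gallate and catalase. Controls will include matched ethanol, heat-inactivated enzyme and glucose add-back, since serum is also withdrawn. Length will be analyzed separately.

Our claim of extracellular H₂O₂ mediation will require both suppression by catalase and induction by peroxide. Loss of the enhancement under catalase will corroborate it. Prior evidence is limited, so we will estimate that enhancement ourselves.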